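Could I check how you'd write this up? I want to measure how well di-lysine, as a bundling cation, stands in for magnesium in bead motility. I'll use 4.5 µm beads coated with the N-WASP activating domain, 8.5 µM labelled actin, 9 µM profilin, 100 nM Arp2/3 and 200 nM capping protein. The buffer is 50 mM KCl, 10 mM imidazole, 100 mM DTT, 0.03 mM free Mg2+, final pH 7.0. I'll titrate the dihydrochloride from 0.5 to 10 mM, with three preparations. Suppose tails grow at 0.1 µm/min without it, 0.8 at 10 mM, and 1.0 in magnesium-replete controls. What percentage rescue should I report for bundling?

I'll begin with the baseline. Tails already grow at 0.1 µm/min in low magnesium, so the deficit to be rescued is 0.9 µm/min, and di-lysine restores 0.7 of it. Dividing 0.8 by 1.0 would give di-lysine credit for movement that happens anyway.

Next I ask what else differs between these samples. Ten millimolar dihydrochloride adds roughly 25–30 mM ionic strength to a buffer at roughly 55–60 mM, and subtracting the baseline doesn't cancel that. Could salt alone explain the recovery? It would have to supply a large share of an eightfold acceleration. Yet 50 mM KCl already supports actin polymerisation well, and a moderate further increase generally changes elongation only modestly, while tending to weaken electrostatic binding and cation-driven bundling. I'd expect a small shift, quite possibly downward. The extra 30–40 mOsm is less worrying still, since there are no membranes and small solutes pass freely through the tail. The salt could acidify a weak imidazole buffer, but with the final pH held at 7.0 that difference is removed.

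I also wonder whether di-lysine could free magnesium from ATP and so rescue indirectly. It is a much weaker ATP ligand than magnesium, and with a typical submillimolar ATP pool there is little to release. Free magnesium would need to climb many times over to approach replete conditions, so that seems an unlikely explanation.

I'd therefore report about 78% rescue, calculated as (0.8 − 0.1)/(1.0 − 0.1), with the uncertainty from your three preparations. My wording would be: "At 10 mM, the bundling cation di-lysine restored about 78% of the tail growth rate lost on magnesium depletion, reaching 80% of the control rate, consistent with bundling substituting for magnesium." The percentage describes recovered speed, rather than the amount of bundling. One sample with roughly 30 mM extra KCl would document the salt point, and I'd expect it to stay near baseline.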